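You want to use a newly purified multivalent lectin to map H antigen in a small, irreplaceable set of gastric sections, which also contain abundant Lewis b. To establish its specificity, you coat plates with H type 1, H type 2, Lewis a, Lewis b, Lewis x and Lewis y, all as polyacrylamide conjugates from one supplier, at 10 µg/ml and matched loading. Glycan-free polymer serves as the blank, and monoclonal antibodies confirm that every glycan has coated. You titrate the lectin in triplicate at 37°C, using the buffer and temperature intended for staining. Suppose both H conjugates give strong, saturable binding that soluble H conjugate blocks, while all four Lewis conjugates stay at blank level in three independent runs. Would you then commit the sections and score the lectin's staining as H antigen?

The result I most need to trust is the negative for Lewis b. That antigen is H type 1 with one extra fucose, and it is abundant in these sections, so even weak recognition could account for much of the staining.

Several explanations for a false negative are already excluded. The antibodies show that the Lewis conjugates coated, the H wells show that the lectin is active, and three independent titrations make a handling error unlikely. Buffer and temperature match the staining conditions. The blank rules out sticking to bare polymer, and saturable, blockable binding persuades me that H recognition is real.

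All six glycans, though, have been presented in just one way. Polyacrylamide conjugates typically hold short sugars on short spacers, scattered along a flexible chain that is then adsorbed to plastic. That arrangement helps determine which faces of a sugar are exposed and whether several binding sites can engage at once. A compact, branched Lewis b might be usable by an antibody yet poorly placed for this lectin. Matched loading does not settle that, and repeating the assay repeats the same geometry. On gastric mucins, Lewis b sits on longer chains in dense clusters, where a multivalent protein can turn feeble individual contacts into stable binding.

If that happened, I would see convincing staining of mucous cells and score Lewis b as H. The pattern would not warn me, since the two antigens occupy overlapping territory. Blocking with soluble H would not warn me either, because it would occupy the same sites whichever tissue glycan they recognised.

The lectin may well be specific, but I am not sure enough to spend irreplaceable material, so I would hold the sections back. I would first titrate it against extended Lewis b chains densely coupled to albumin, alongside the equivalent H conjugate and albumin alone. If H bound and Lewis b stayed blank well above the staining concentration, I would proceed and score the signal as H with reasonable confidence.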